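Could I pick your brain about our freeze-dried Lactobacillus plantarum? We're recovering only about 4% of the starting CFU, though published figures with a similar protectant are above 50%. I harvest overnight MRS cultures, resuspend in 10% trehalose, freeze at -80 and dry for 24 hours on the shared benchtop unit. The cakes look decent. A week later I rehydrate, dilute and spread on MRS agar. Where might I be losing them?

My first suspect is the week in storage, especially if the vials aren't sealed dry and kept cold. A decent-looking cake can hold enough moisture to kill cells quickly at room temperature. Stopper under vacuum or dry nitrogen if possible, or cap immediately, and store at 4 °C or below in foil with desiccant.

Next is the drying itself, since shared units often have poor vacuum or let samples warm too early. Use 0.5 to 1 mL per vial, under 1 cm deep, load straight from dry ice, check that pressure holds around 0.1 mbar or below, and try 48 hours.

Rehydration can also cost you severalfold. Restore the original volume with room-temperature MRS or 10% skim milk, wait 15 to 30 minutes, mix well and dilute in peptone saline. Give plates 72 hours, as injured cells start late.

Culture condition comes last. A long overnight leaves cells sitting in acid, so harvest in early stationary phase and wash once before adding trehalose.

To locate the loss, count one batch after resuspension, after freezing and thawing, straight after drying and after a week, using duplicate vials and calculating CFU per vial. The biggest drop tells you what to fix. Include vials with 10% skim milk added to the trehalose, which is a forgiving fallback. Published figures are often measured immediately after drying, so compare like with like.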